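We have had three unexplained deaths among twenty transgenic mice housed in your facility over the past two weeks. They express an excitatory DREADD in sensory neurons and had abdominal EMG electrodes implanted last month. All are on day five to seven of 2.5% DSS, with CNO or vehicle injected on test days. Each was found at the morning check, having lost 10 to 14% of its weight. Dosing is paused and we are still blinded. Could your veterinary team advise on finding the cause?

The likeliest cause is DSS colitis with dehydration, given the timing and weight loss, possibly worsened by surgery and testing. Next are implant infection or wire erosion, then bowel injury from injections or any colorectal distension. CNO could also contribute through autonomic effects in already sick mice. It becomes a leading suspect if these were females from a Piezo2-Cre cross with an hM3Dq line, which can die in respiratory distress at doses males tolerate.

Please stop DSS too, if it is still running, and have the survivors examined today. Provide warmth, wet food and 0.5 to 1 mL of warmed subcutaneous saline, and avoid NSAIDs. Weigh and score them twice daily with an added evening check, since colitis often worsens for several days after withdrawal. Euthanize any that are cold, poorly responsive, bleeding heavily or at your protocol's endpoint.

Necropsy is the quickest discriminator, so refrigerate carcasses without freezing them. A short, bloody colon supports DSS, pus along the leads indicates infection, and fecal peritonitis suggests perforation. Freshly euthanized animals give the best histology and cultures.

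Send us each animal's weights, sex, genotype, cage, procedure times and DSS lot, and we can review water supply and room health records. An independent veterinarian can check allocations while you stay blinded. Deaths only after CNO would be suggestive, though three cannot prove it.

Report the deaths to the animal care committee. Before restarting, pilot 1.5 to 2% DSS for five days in a few implanted mice, with earlier endpoints. If you have that Piezo2 cross, keep females off CNO and restrict expression with a locally injected virus in Cre-only mice instead.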